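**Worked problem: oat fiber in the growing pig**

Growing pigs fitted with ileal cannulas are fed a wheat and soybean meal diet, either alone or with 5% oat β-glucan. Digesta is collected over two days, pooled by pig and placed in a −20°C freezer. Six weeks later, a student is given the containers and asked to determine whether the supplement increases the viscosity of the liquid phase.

Simply thawing, spinning and measuring may make both diets look nearly as thin as water. Frozen storage can mask the entire β-glucan effect, and heating brings thickening back, probably by redissolving aggregates. Proceed as follows for every pig, including the controls.

1. Thaw and mix the digesta, and set some aside.
2. Centrifuge the remainder for 10 minutes at 12,000 × g.
3. Heat half the supernatant, tightly capped, for 10 minutes at 80°C. Mix it and let it cool.
4. Measure the heated and unheated halves at 20°C and 129 s⁻¹, choosing a cone that allows for a rise of over a hundredfold.
5. Present both sets of values, and subtract the heated control mean from the heated oat mean. Expect heating to roughly double the controls themselves.

Spinning might remove aggregated polymer. This possibility is untested, so first try heating some reserved whole digesta before centrifugation, then keep to one order. Bear in mind that heating solids may extract β-glucan that never dissolved in the pig. Physiological values are best obtained from fresh, unheated digesta.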